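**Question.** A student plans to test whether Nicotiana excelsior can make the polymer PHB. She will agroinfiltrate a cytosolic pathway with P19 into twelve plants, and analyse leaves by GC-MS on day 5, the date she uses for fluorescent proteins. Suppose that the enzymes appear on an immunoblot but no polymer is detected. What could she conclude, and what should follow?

**Model answer.** An unfamiliar output is being scored once, at a time suited to a familiar and rapid one. Under those conditions, low speed and inability give the same observation, so eventual capacity tends to be understated. The oxidative burst of stimulated horse blood illustrates this. For reasons still unknown, it crests much later than reported in several other mammals, and recordings of the length used for them miss the crest.

Here, fluorescent proteins dictate when observation stops, and PHB may still be on its way. The blot would show only that the enzymes were made. Calling them inactive, or the species unsuitable, could discard a working system.

She could conclude only that PHB was below detection on day 5. In N. benthamiana, cytosolic pathways can give that result at peak expression, probably because polymer mounts up slowly, yet yield quantifiable PHB on day 13 after re-infiltration on day 5. Whether N. excelsior behaves likewise needs testing. She should infiltrate the same marked areas on days 0 and 5, using fresh cultures, and harvest on day 13, without stopping early over presumed toxicity. Pathway-free controls and an N. benthamiana reference should follow the same schedule. Quantifiable polymer above the controls would show that the species can make PHB.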